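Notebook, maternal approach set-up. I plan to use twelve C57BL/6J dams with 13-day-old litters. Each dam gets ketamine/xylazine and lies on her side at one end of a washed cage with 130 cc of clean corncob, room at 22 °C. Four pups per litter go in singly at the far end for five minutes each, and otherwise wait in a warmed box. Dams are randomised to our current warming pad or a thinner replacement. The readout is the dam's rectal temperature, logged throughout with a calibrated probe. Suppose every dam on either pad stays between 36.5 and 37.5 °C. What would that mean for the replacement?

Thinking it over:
Would the dams have stayed that warm even on a useless pad? I can't see how. Ketamine/xylazine suppresses heat production and thermoregulation, and an immobile mouse in a 22 °C room would ordinarily lose degrees over the twenty minutes or more that four trials take. Lactation raises her metabolism, but it won't defend her temperature under anaesthesia. The 130 cc of corncob spreads to only a few millimetres across a standard cage, far too little to act as an insulating nest.

The pups are another source of heat, particularly as they come from a warmed box and may settle against her belly. A whole litter huddled there could flatter a weak pad. But I am adding one animal of perhaps six or seven grams at a time, for five minutes, some of which it spends crossing the cage. It is no warmer than she is and touches little of her surface. Whatever small insulation it offers is present in both groups and will also be there in real sessions.

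I also wonder whether the probe could be reporting the pad's temperature. A tip that slipped out might do so, but a properly seated rectal probe is surrounded by tissue, and displacement should leave a step or wobble in a continuous log. It is implausible that this would happen unnoticed in every dam and always land within the same one-degree band.

Six dams per pad cannot exclude a rare failure or prove identical heating. My question is narrower, though: whether the thinner pad holds a dam at normal temperature through this procedure. Every trace staying in range throughout answers that more convincingly than similar group means would, and the upper limit also shows that the thinner construction isn't overheating her core.

I'll run the comparison as planned. If all twelve stay between 36.5 and 37.5 °C, I will be quite confident that the replacement is adequate for these sessions, and I'll switch to it.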